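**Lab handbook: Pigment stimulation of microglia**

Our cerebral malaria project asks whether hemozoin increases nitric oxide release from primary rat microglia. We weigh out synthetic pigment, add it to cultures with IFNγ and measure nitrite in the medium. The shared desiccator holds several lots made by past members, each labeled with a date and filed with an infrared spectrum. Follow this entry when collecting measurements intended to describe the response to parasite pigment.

Equal weights of different lots need not be equally active. In a mouse macrophage line, 50 µg/ml of aggregated nanocrystals boosts IFNγ-induced nitric oxide about threefold, against twofold for parasite-sized synthetic crystals. Microglia may differ, and infrared spectra cannot distinguish these materials.

1. Gently stir 500 mg hemin into 100 ml degassed 0.1 M NaOH for 30 minutes. Skipping the stirring encourages nanocrystals.
2. Still stirring, add propionic acid dropwise over 20 minutes to about pH 4. Fast addition favors tiny, clumped crystallites.
3. Turn off the stirrer and hold at 70°C for 18 hours. Hotter annealing also favors the unwanted form.
4. Remove residual heme with three 3-hour washes in 0.1 M sodium bicarbonate, alternating with water, then three alternations of methanol and water. Vacuum-dry over phosphorus pentoxide so that weights are reliable.
5. Examine every lot by scanning electron microscopy, accepting only uniform 0.8–1.0 µm crystals. This check matters most, since oversized crystals also diffract sharply.
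6. Record Cu Kα powder diffraction. Allowing for instrument broadening, the (031) and (131) peaks should be about 0.3° wide at half maximum. Widths near 0.8° indicate nanocrystals. Remake any lot that fails either check.
7. Dose at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ, and read nitrite at 24 hours. Divide the combined-treatment value by the IFNγ-only value to obtain the enhancement. Crystals alone are not expected to raise nitrite.
8. Run any doubtful old lot beside an accepted one to measure its bias. Never correct by surface area, because the response changes far less than size does.
9. Compare the accepted lot with natural pigment at equal heme doses in our microglia. Natural pigment carries lipids and can be the stronger stimulus. Evidence for that is thin and lacks size measurements, so we assume no direction of bias beforehand.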